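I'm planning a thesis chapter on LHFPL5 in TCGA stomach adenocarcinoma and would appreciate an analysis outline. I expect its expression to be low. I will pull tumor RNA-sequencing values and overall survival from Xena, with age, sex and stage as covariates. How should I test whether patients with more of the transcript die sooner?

Use both of Xena's GDC STAR and legacy RSEM tables, and commit to one as primary before looking at deaths. In lung adenocarcinoma and clear cell kidney cancer, these pipelines disagree substantially about LHFPL5. Roughly one patient in three can cross the median, and borderline significance can appear or vanish. Stomach tumors may behave similarly, and one table cannot tell you.

Join the primary tumors by patient and drop anyone missing either value or any clinical field you need. Both tables are already logged, so simply convert each to z-scores within that final group. Measure agreement with Spearman's correlation and the percentage crossing the median.

Now fit two Cox models with exactly the same patients, adjustment and stratification. Your chapter should show each pipeline's hazard ratio per standard deviation and 95% interval alongside the agreement measures.

If the conclusions agree, write that the result withstands this change in processing. If just one interval excludes 1, don't treat that pipeline as the better one. Keep your original primary, show both, and say the association is sensitive to the quantification.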